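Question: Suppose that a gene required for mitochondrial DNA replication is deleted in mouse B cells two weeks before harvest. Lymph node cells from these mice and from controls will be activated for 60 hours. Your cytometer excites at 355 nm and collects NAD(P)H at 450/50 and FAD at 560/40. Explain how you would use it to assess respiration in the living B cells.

Model answer: The lesion is long established, and fluorescence reports metabolite levels rather than flux. Levels respond predictably just after a pathway is blocked, but over days they probably also reflect altered supply and compensation.

Thus, although acute inhibition lowers FAD/(NAD(P)H+FAD), activated B cells with this kind of lesion can show a higher ratio than controls, because their NAD(P)H stays near resting values. Ranking genotypes by baseline ratio could put the poorer respirers on top. The reversal is not seen consistently across laboratories and must be checked locally.

I would prepare resting and activated cells of each genotype, gate matched subsets, and equilibrate aliquots for 45–60 minutes in media containing or lacking glucose. I would report each median intensity alongside the ratio, to expose any missing activation gain. Next I would add oligomycin, titrating around 10 µM, and read until the signal plateaus. A clear NAD(P)H increase indicates respiring cells, whereas a high ratio with little response suggests defective respiration, to be confirmed by oxygen uptake.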